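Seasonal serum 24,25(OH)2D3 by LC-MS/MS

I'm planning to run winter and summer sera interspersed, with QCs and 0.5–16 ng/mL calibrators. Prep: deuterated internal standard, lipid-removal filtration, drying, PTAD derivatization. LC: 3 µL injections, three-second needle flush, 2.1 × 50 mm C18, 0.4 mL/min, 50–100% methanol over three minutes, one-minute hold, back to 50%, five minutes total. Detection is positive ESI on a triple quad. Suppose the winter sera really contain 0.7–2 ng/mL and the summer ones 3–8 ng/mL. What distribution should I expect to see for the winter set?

With high and low sera interspersed and only a three-second needle flush, carryover is the first thing to size up. To raise a 0.7 ng/mL winter sample by 20%, a preceding 8 ng/mL summer sample would have to leave behind nearly 2% of its signal. A sound autosampler typically leaves roughly 0.1% or less, which adds at most 0.008 ng/mL, or 0.016 after your top calibrator. Your concentrations span too narrow a range for that to matter.

Material could also linger on the column and emerge in a later run. However, the PTAD adduct of this fairly polar metabolite should elute within the gradient, and the minute at 100% methanol provides roughly three to four column volumes of wash. Retained phospholipids would be a likelier source of trouble through ion suppression, but your filtration removes most of them, and the co-eluting deuterated standard should correct for modest residual effects. A blank after the top calibrator is enough to check for carryover.

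You should therefore see the winter set at about 0.7–2 ng/mL, retaining its true shape and clearly separated from the summer set at 3–8 ng/mL. Allow for ordinary analytical scatter of roughly 5–15%, proportionally greatest near the bottom, so the extremes might read around 0.6 and 2.2 ng/mL. Essentially all values should lie above your lowest calibrator, and I would expect no high tail or second cluster among winter samples injected after summer ones.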